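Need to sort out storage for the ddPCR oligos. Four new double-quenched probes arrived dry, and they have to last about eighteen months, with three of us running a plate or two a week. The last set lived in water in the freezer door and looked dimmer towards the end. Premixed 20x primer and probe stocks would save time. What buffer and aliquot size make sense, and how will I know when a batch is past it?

Use 10 mM Tris, 0.1 mM EDTA, pH 8.0, and freeze premixed aliquots of about a week's supply. Eighteen months at -20 °C is realistic. Unbuffered water, light and repeated thawing could all have dimmed the last set.

1. Spin the dry tubes down and dissolve to 100 µM. If any probe carries Cy5, use pH 7.0 to 7.5 for that one.
2. For each 100 µL of 20x, mix 18 µL of each 100 µM primer, 5 µL of probe and 59 µL of buffer. This gives the usual 900 nM primers and 250 nM probe.
3. Dispense 120 µL for a full plate, or 30 µL for 24 wells, into low-binding screw-cap tubes. Premix six months' worth and split the remaining stock in two for later batches.
4. Store them in a dark box at the back of a manual-defrost freezer. Keep thawed aliquots dark at 4 °C for up to a month.

Aliquot a positive control now too, and record its concentration and both cluster amplitudes on every plate. Rising negatives suggest probe cleavage, while falling positives suggest bleaching or weaker amplification. If separation shrinks by about 20% or rain increases, run a fresh aliquot alongside. Discard the old one if that restores it, and otherwise check the supermix and cycler before remaking the batch.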